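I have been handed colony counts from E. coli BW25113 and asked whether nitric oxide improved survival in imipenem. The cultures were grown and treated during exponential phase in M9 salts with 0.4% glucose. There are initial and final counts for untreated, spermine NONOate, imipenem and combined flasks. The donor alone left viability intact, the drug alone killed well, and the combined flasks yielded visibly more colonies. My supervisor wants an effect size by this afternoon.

Survival in these assays seems to track how much proton motive force the cells lose under nitric oxide. That causes trouble when enteric bacteria are tested in rich broth, where they apparently keep their membranes energized despite inhibited oxidases. Given a negative result from LB, I would want the same dose repeated in minimal glucose, with an uncoupler control and a membrane potential measurement.

These cells, though, were in M9 glucose throughout. There was no rich broth to hide the protection, so I can analyze the counts as they stand.

For each flask I will calculate S = final CFU / initial CFU, after correcting for dilution. Within each replicate, protection is log10(S with both / S with imipenem alone). Zero would mean no benefit, and one would mean tenfold better survival. The controls already show that there was killing to prevent and that the donor was not lethal.

I will send the mean and spread, naming the strain, doses and medium. The question concerns survival, so I need no further experiment and will make no claim about mechanism.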